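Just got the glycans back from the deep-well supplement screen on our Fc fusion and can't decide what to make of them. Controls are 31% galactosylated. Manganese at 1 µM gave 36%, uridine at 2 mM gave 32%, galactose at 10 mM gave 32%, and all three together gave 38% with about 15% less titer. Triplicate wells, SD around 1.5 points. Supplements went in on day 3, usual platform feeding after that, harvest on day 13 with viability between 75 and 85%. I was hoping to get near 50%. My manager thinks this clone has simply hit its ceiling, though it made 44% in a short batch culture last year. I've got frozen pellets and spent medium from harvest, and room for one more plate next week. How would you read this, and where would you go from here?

I doubt it's a ceiling, given that 44% batch result. Manganese helped, while the combination's extra two points could be noise.

1. Galactosylation often falls late as ammonia accumulates. Measure ammonia in your spent medium, and reduce glutamine or asparagine feeding if it's high.
2. A galactose bolus can look inactive on top of full glucose feeding, possibly because glucose outcompetes it. Check residual galactose and pellet UDP-galactose. Low UDP-galactose favors replacing part of the glucose feed with galactose, while plentiful UDP-galactose implicates transfer.
3. Released galactosidase may trim the product. Incubate purified protein in spent medium at 37°C, and harvest earlier if galactosylation drops.

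Next week, cross 1, 5 and 20 µM manganese with galactose replacing 0, 42 or 83% of the glucose by mass at every feed, checking that glucose doesn't run out. Replacement doesn't help every line, so compare it with 10 mM galactose boluses on days 3, 6 and 9. Omit uridine, the likeliest titer culprit. Include controls and sacrificial wells for days 7, 10 and 13. If even early samples plateau, consider galactosyltransferase overexpression.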